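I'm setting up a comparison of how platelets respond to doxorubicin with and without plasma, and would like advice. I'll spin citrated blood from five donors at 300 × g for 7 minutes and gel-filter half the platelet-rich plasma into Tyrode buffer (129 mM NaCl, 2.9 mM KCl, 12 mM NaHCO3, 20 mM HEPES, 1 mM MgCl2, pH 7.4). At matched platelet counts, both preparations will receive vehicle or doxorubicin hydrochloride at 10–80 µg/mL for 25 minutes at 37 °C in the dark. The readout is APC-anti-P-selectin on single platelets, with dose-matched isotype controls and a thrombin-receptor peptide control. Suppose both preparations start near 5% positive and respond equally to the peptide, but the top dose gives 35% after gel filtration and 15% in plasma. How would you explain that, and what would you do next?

Your Tyrode buffer has no albumin, whereas plasma binds roughly three quarters of doxorubicin. The top dose is about 140 µM, so gel-filtered platelets see most of that, while those in plasma see perhaps 35 µM free drug.

Doxorubicin also stacks on itself in saline, so could aggregates be crosslinking the platelets? At this concentration it forms mainly reversible dimers and small stacks, a few nanometres across at most. Large fibres and gels need roughly millimolar concentrations, well above yours, so physical bridging is an unlikely explanation.

Lower free drug in plasma fits well. Equal baselines and peptide responses argue against filtration having primed the platelets, and the dose-matched isotypes cover drug fluorescence. If binding explains the gap, 80 µg/mL in plasma should resemble roughly 20 µg/mL in buffer, which your existing curves can show.

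Next, add about 40 mg/mL albumin, or autologous plasma, back to gel-filtered platelets and measure unbound drug by ultrafiltration. I would expect activation to fall and the curves to converge when plotted against free concentration.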